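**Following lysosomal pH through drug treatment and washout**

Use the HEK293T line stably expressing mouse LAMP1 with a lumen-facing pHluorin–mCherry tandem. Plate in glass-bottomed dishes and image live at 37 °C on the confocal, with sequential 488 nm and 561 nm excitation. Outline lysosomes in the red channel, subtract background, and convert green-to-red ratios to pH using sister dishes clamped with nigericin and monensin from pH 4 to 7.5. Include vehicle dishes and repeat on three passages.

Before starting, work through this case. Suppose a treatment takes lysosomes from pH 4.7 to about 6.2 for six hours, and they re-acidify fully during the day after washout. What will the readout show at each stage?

Protonation dims pHluorin under 488 nm excitation, rapidly and reversibly, while mCherry changes much less across this range. The green-to-red ratio therefore rises with pH, largely independently of how much sensor each lysosome holds.

Could acid and proteases permanently destroy the green partner, so that lysosomes always look acidic? That would require most of it to be lost while mCherry survived. The folded GFP barrel is fairly protease-resistant, stable expression keeps replenishing it, and the clamped sister dishes carry sensor with the same lysosomal history. Any standing loss is thus built into the calibration, and brightening in the high-pH clamps confirms that the sensor responds.

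At baseline, expect red puncta with faint green and a low ratio, reading near pH 4.7, with limited precision at this flat end of the curve. During treatment, green brightens and the ratio rises clearly, reading about 6.2 while that pH holds. After washout, green fades and the ratio returns to the vehicle level over the day, correctly reporting re-acidification.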